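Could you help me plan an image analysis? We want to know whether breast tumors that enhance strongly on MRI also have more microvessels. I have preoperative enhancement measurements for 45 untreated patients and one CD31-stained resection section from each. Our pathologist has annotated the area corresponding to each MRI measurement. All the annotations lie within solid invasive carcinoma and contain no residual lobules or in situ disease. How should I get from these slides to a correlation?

Your CD31 slides will serve. I would ask for an additional stain if the measured areas included normal lobules or in situ lesions, because capillaries there can express CD36 with no detectable CD31. You would then need to count validated vessels showing either marker. Your annotations enclose only invasive carcinoma, where vessels typically show CD31 and little CD36, so that source of undercounting is absent.

1. Hide the MRI values from whoever scores the slides, and set the staining threshold using a control with the primary antibody omitted.
2. Lay a regular grid of fields over each annotation, so that sampling represents the region measured by MRI.
3. Count each CD31-positive vascular profile once, disregarding plasma cells and other stained leukocytes.
4. Divide each patient's total count by the area scored.
5. Plot density against enhancement and report Spearman's correlation with a confidence interval.

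Published experience with these markers is uneven, so have your pathologist confirm in several fields that recognizable tumor vessels are labeled. Then run the analysis as usual.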